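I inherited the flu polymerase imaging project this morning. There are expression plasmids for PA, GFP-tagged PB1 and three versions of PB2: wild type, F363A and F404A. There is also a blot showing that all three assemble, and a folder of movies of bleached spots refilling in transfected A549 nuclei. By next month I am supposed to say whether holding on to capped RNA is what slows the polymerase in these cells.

First I must check that the mutants still bind host RNA polymerase II. I will pull down PB1 and compare endogenous serine-5-phosphorylated Pol II per recovered trimer across replicates. The assembly blot cannot answer this: F363A assembles yet loses most of that association, so its roughly fourfold speed-up could falsely implicate caps. F404A should keep Pol II and move normally, though I must recheck that in A549 cells. Labs disagree about whether it is actually defective, so I will measure its cap binding and cap-dependent transcription beside wild type before trusting an unchanged curve.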